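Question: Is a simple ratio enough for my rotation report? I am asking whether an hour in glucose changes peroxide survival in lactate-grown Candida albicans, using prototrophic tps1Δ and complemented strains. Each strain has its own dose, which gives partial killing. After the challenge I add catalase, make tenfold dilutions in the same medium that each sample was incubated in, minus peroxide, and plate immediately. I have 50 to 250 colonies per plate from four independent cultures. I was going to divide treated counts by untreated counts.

Best answer: A colony comes from a cell that survived both your treatment and the trip to the plate. Your ratio therefore isolates the treatment only if handling spares the same fraction of treated and untreated cells.

That becomes doubtful when tps1Δ cells are moved from growth medium into PBS. They lose viability there, probably through a drop in external osmotic strength, and peroxide injury or glucose exposure could alter how many die. The mutant can then look protected when it is not. Someone with those data should repeat the assay in a tested diluent, usually 1 M sorbitol, before saying that trehalose is unnecessary.

You diluted each sample in its own incubation medium, so that shift never happened. Growth medium is the very reference against which other diluents are judged.

Go ahead with your ratio. Convert colonies to CFU/ml using the dilution and plated volume, and divide each challenged value by the unchallenged value with the same pretreatment. Then compare glucose with no glucose within each strain, treating the four cultures as your replicates.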